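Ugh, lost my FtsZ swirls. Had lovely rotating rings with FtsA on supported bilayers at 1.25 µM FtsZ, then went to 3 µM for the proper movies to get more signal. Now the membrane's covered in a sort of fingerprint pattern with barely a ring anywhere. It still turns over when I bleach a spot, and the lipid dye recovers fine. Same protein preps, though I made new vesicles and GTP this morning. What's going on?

It's almost certainly the jump to 3 µM. FtsZ patterns depend on surface density: at moderate coverage, the curved, treadmilling filaments have room to close into rotating rings, but when crowded they straighten and pack side by side into a nematic pattern, which is your fingerprint. Your bleaching results show that the filaments are still dynamic and the bilayer is fluid, so the new GTP and vesicles are unlikely to be at fault.

Go back to 1.25 µM with your original FtsA concentration, and run a 3 µM chamber alongside using today's vesicles and GTP. Rings in the first and fingerprints in the second settle it. If you still have a sample running in an open well, you could also dilute it a little over twofold with buffer containing FtsA, ATP and GTP. Rings may return, though a fresh bilayer is the cleaner test. Allow 15 to 20 minutes before judging.

For more signal, keep total FtsZ at 1.25 µM and raise the labelled fraction, to around 25 to 30% if you're below that. Check that rotation speed is unchanged, since heavy labelling can affect assembly. Treadmilling is only tens of nanometres per second, so you can also use 200 to 300 ms exposures every two seconds with little blur. Fresh oxygen scavenger and Trolox will help the movies last, and it's worth adjusting the TIRF angle to cut background from protein in solution.

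If 1.25 µM now gives fingerprints too, the new bilayer may be recruiting more protein, for instance through a higher proportion of anionic lipid. Try 0.75 and 1 µM FtsZ, and remake the vesicles if that doesn't restore the rings. Your old movies make a useful guide here: at the same labelling and imaging settings, aim for the same mean membrane intensity.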